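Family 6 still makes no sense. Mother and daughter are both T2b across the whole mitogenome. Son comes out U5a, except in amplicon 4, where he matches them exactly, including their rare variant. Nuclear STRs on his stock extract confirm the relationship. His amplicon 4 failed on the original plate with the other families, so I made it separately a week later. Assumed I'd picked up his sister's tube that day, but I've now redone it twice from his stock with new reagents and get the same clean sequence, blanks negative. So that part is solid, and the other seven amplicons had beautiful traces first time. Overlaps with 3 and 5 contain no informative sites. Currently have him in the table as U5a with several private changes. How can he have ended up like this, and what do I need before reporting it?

Most likely he is T2b, and the seven U5a amplicons belong to someone else. Amplicon 4 is the only one you have repeatedly made from his STR-verified stock, and it matches his family. The other seven all come from the original plate, where a wrong tube, dilution or well position would give beautiful traces from the wrong person. His "private changes" are probably just the family's variants in amplicon 4 set against a U5a background.

Take the U5a call out of the table for now, then work through these:

1. Compare his seven U5a amplicons with everyone else on that plate, leaving out amplicon 4. An exact match suggests a duplicated sample, while a stray T2b with the family's rare variant suggests a reciprocal swap. Check the plate map and sequencing file names too, since a labelling error would look the same.
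2. Amplify one region that clearly separates T2b from U5a, such as the control region, directly from his stock with a blank. Run the old working dilution alongside if you still have it. T2b from the stock confirms the mix-up, and U5a from the dilution shows where it happened.
3. If the stock gives T2b, redo all seven from it and build his sequence using none of the original plate's data. Before reporting, confirm that it matches his mother's throughout, allowing for the odd heteroplasmy or new mutation, and is consistent in HaploGrep.
4. Check the other families on that plate for maternal mismatches, and retype any implicated samples from stock. A swap can go unnoticed in someone with no maternal relatives in the study, so include those people.

Only if his stock really gives U5a again would I look further. In that case, get a fresh sample and sequence it using two overlapping long-range PCRs with different primers, which would help expose a mixture or a nuclear copy. Nothing so far calls for recombination or paternal inheritance.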